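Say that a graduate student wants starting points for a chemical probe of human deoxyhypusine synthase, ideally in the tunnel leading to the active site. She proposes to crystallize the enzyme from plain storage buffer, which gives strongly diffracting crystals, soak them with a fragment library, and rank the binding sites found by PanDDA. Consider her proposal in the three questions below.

**1. The usual approach is to screen well-diffracting apo crystals. Why does it fail here?**

Without NAD, this enzyme keeps its overall architecture, but its NAD-binding loops are disordered. PanDDA flags density that differs among datasets, and false events overwhelm the analysis. Most come from those loops, and some come from the partly ordered N-terminus.

**2. What should she do differently?**

She should add 5 mM NAD to protein at 20 mg/mL and combine it with an equal volume of mother liquor. The resulting co-crystals have ordered loops and give an interpretable screen. She can then soak them for 24 hours in 100 mM fragment with 10% DMSO and flash-cool two for each compound.

**3. Does the cofactor block the sites she wants?**

No. NAD takes up its own pocket, while the entrance tunnel and the remainder of the active site still bind fragments. Only a project aimed at the NAD pocket would call for an apo pilot. For her probe, she should screen the NAD co-crystals.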